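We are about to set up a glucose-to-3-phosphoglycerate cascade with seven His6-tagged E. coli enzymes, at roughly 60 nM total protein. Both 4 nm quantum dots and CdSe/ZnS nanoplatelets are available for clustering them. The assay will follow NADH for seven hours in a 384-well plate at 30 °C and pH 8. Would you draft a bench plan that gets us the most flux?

Build the clusters by adding enzymes in pathway order. A single enzyme premix is tempting, but on nanoplatelets it gives less flux, and reverse order is worse still. Ordered addition takes only about an hour. Settle your quantities carefully as well, because they have a large effect.

1. Choose the enzyme ratios by simulating the cascade with kinetic constants measured on the particles. This can nearly double output.

2. Plan a particle titration at fixed enzyme concentrations, and give it priority. At your loading, expect roughly eightfold more product at seven hours as the dots rise from 0.63 to 25 nM. For platelets, start near 1.25 nM, since an excess reduces flux. Revisit the amount if you change the protein concentration.

3. Put buffer in each tube. Add all the platelets at once, or just one seventh of the dots.

4. Add the first enzyme of the pathway, mix gently and wait 10 minutes. Work through the other six in sequence. In the dot tubes, add another seventh of the dots before each enzyme, which raises flux further with dots of this size.

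5. Give every tube the same final incubation, at least 3 hours at 4 °C in the dark.

6. Add substrate and cofactors, and read at 30 °C. Vigorous shaking lowers flux, so mix for just 3 seconds before each once-a-minute reading.

7. Check the size of your gain on the first plate, because results differ between labs. Include pathway-order, reverse-order, premixed and portioned-particle assemblies, with three independent preparations of each, matched amounts and incubation, and a particle-free control. The simpler premix is the right choice if no ordered assembly beats it by more than the spread between preparations.

Take pathway order as your working protocol, with the platelets added up front and the dots supplied in seven equal portions.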